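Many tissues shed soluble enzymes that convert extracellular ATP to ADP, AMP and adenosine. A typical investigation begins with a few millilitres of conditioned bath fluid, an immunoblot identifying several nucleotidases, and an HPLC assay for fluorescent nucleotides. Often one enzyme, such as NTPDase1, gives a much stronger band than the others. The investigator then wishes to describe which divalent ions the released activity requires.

Most people would first add EGTA, follow ATP alone and expect modest slowing, since NTPDases accept either calcium or magnesium. Yet a mixture need not follow its most prominent member. In material released from bladder lamina propria, EGTA with magnesium can speed ATP hydrolysis and block ADP hydrolysis. Both changes raise ADP, so each step needs its own assay.

Collect enzymes in normal buffer and remove the tissue. Concentrate 3 ml to 80 µl on a 10 kDa filter, wash twice with test buffer and make up to 200 µl, treating controls identically. Compare 1.8 mM Ca²⁺ plus 1.2 mM Mg²⁺, calcium alone, magnesium plus 5 mM EGTA, and EGTA alone. EGTA plus 5 mM EDTA provides a negative control.

Incubate 2 µM etheno-ATP and etheno-ADP separately at 37°C, quenching timed aliquots over an hour in cold pH 4 buffer. Plot each species as a percentage of total etheno-purines beside enzyme-free controls. Published findings are mixed, so establish the direction of each response for the tissue at hand.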